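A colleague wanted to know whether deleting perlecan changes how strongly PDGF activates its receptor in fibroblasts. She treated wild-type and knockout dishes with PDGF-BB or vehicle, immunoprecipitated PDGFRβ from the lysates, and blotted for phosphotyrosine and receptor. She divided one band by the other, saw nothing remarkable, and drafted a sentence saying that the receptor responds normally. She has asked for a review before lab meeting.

Dividing phospho by total is customary, but it counts internal receptors that PDGF cannot reach. Matrix loss can shrink the surface pool while leaving the total intact, so fewer receptors responding more strongly could look normal. She should repeat the experiment with parallel unstimulated dishes, label them with membrane-impermeable biotin, and blot the streptavidin-captured receptor against a stable surface control. Within each replicate, she should scale everything to wild type and calculate (phospho/total) × total receptor in the input ÷ surface receptor. Her figure needs that index, the original ratio and the surface level together.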